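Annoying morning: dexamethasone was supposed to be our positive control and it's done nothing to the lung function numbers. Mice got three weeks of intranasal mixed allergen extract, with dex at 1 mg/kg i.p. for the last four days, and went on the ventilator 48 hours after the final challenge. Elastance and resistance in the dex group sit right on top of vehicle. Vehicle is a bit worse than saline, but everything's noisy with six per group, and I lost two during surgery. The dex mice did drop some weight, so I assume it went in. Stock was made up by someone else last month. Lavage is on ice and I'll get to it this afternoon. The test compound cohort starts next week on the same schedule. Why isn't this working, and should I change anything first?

Most likely dex has almost nothing to reverse in these readouts. Vehicle barely differs from saline, as is common for baseline elastance and resistance, and four to six mice won't resolve that gap. Compliance may still be much lower on a full-range pressure-volume curve, which measures the lung from empty to full.

Count the lavage as soon as you can. High eosinophils in vehicle that fall with dex point to the readout. Low counts in vehicle suggest a weak extract or poor delivery. High counts in both suggest too little dex too late or, if neutrophilic, steroid resistance. The weight loss suggests active stock, but make it fresh anyway.

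I'd hold the compound cohort until a pilot separates saline, vehicle and dex. Measure at 24 hours, give dex throughout the last two weeks, and allow ten per group. Before lavage, run a terminal full-range curve from oxygen-degassed lungs to 40 cmH2O to see whether it widens the gap with your extract. For responsiveness, use nebulized methacholine (3 to 50 mg/mL) in separate mice. If you can't delay, make those changes and use lavage eosinophils as the primary endpoint.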